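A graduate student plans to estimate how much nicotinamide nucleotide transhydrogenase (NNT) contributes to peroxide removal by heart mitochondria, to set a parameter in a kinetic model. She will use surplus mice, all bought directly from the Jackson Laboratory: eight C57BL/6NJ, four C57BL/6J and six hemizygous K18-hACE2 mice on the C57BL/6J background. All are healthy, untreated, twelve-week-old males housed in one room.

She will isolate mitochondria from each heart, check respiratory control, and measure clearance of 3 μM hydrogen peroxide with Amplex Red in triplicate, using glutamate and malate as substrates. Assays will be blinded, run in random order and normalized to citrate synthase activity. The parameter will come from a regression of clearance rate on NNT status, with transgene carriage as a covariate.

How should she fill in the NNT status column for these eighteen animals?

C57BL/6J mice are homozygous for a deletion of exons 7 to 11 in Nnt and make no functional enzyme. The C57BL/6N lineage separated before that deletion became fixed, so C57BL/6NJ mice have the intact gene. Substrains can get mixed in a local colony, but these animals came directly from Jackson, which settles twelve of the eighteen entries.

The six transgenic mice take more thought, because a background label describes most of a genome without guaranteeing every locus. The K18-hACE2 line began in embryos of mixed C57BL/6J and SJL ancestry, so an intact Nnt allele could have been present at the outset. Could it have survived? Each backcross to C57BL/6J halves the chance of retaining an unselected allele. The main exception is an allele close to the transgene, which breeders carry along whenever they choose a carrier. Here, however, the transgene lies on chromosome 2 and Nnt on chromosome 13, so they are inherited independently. But how many backcrosses actually lie behind these six animals? The label does not say, and generations bred within the line would do nothing systematic to remove an intact allele. Buying directly guarantees that she has the supplier's line, without showing that this locus was ever fixed in it. Some or all of the six could therefore make NNT, and they need not match one another.

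The regression would not warn her. If all six were coded as deficient, any clearance due to their NNT would be credited to the transgene or left as scatter. Nor can she assign status from the clearance rates, since that would be circular.

She will already have tissue from every dissection, so she should run a PCR that distinguishes the intact and deleted Nnt alleles on all eighteen and fill in the column from the results, recording heterozygotes separately. The eight C57BL/6NJ and four C57BL/6J mice should come out intact and deleted respectively. The six K18-hACE2 entries stay blank until each has been typed.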